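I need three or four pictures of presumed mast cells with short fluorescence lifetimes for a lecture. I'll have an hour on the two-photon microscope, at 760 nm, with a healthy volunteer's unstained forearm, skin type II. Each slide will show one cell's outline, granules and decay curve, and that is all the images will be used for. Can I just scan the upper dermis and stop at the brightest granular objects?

Picking by brightness would worry me if I were estimating proportions. In living dermis the short-lifetime cells outshine the long-lifetime ones roughly two and a half times, so the latter might be underrepresented. But my slides make no claim about numbers, and the cells I want belong to the brighter group. Passing over faint ones costs me nothing.

I'll go ahead with the bright-spot search, check that each candidate is granular, about 10 µm across and below 800 ps in mean lifetime, and stop when I have four good pictures.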